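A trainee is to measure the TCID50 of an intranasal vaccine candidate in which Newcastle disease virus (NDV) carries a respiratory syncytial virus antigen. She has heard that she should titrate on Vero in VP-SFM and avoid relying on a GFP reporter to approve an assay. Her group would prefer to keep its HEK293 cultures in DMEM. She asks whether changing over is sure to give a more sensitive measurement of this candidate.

**1. Is the improvement certain?**

No. Spike-expressing LaSota NDV reads higher on Vero in VP-SFM than on HEK293 in DMEM, but that is established for one construct. Her insert is untested, so she should assume neither a gap nor agreement. Vero in VP-SFM remains the default.

**2. Could the GFP vector settle the matter?**

It could not. GFP-expressing NDV damages both cultures strongly and gives similar titers by day 7, even though one of them underestimates the spike vector. Only her own candidate can show whether a setup suits it.

**3. What should she do?**

Because the group wants to keep HEK293, she should titrate one stock of the candidate in triplicate in both setups. She should include trypsin at 1 µg/mL and uninfected controls, score on days 4 and 7, and compare the final Spearman–Kärber titers. Replicates vary by about 35%, so a single pair would be a poor guide. She should work on Vero in VP-SFM, and return to HEK293 only if the candidate's titers agree.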